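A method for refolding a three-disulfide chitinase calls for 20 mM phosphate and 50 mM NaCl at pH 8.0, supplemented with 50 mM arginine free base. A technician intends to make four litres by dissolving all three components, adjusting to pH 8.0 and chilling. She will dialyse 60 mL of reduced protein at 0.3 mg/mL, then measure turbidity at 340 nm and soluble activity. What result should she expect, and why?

Model answer. The method states a value before its last ingredient is added, whereas the technician imposes that value afterwards. A figure in a recipe need not describe the finished mixture. If a later addition moves it somewhere favourable, enforcing the printed figure takes away a condition on which success depended.

Followed in its written order, this method gives about pH 10–10.5, because dilute phosphate cannot hold so much base. Her bath will contain the same arginine at least two pH units lower. The chains will probably repel each other less and escape from incorrect disulfides more slowly. She should therefore be prepared for a cloudy bag, high turbidity and low soluble activity, which she might wrongly blame on her inclusion bodies. The size of the loss cannot be predicted, since the evidence is qualitative and limited to one enzyme.

Correcting the pH can remove the protection for which the arginine was included. She should adjust the phosphate and salt first, add 8.71 g/L free base, and simply record the pH once cold. Before risking all 60 mL, she should dialyse small samples separately against this buffer and against portions titrated to pH 9 and 8. Total activity, measured at a shared assay pH, should decide between them, since even a clear sample can be misfolded.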